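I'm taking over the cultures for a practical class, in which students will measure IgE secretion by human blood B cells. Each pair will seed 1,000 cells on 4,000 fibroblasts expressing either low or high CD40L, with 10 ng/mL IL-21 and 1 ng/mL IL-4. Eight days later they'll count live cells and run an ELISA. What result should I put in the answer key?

The easy prediction is that more stimulation gives more of everything. But this exercise raises one signal while a second is also acting, and a dose response can flatten or reverse according to what accompanies it. Reasoning alone won't give me the direction, so I need what is known about this particular pair.

With IL-21 and CD40L feeders, our dose of IL-4 is already enough to reduce viability, and high CD40L worsens the damage. One unproven idea is that cells are pushed through division while switching has left their DNA broken. High CD40L also delays IgE secretion, which catches up only around days 11–14. An answer key saying "high beats low" would probably penalise the students who did the work properly.

I'll write that the low expressers should give better viability, more cells and earlier IgE. That ranking rests on a single pair of clones, so I'll rehearse with ours, including wells without IL-4, where the viability gap should close. For the class, I'll keep 4,000 feeders per well, add IL-4 only at seeding, and have the students feed with IL-21 alone.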